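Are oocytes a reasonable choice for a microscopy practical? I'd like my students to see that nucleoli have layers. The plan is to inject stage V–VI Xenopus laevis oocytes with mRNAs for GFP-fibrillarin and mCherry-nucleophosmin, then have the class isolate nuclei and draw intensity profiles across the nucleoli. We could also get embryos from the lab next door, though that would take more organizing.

Tagged fibrillarin and nucleophosmin both join the nucleoli already present in full-grown oocytes, so your plan is a good one. The choice of stage matters for fusions such as Dkc1 and Nop10, which enter the oocyte nucleus without visibly concentrating in nucleoli. Your class is using neither, and you can skip organizing embryos.

Inject 10 nL of mRNA at 100 ng/μL, between 24 and 72 hours before the session. Have the students isolate the nuclei in oocyte Ringer's solution (OR2) and mount them gently, so that the nucleoli are not crushed. If glow from the nucleoplasm makes the outlines hard to see, a 20-minute soak in OR2 will let soluble protein escape.

Ask each student to pick a large nucleolus, set exposures below saturation, and draw a line through its center in both channels. They should find fibrillarin concentrated in inner regions, the dense fibrillar component, with nucleophosmin in the granular component around it. Go ahead with oocytes and have the class read the layers directly from those profiles.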